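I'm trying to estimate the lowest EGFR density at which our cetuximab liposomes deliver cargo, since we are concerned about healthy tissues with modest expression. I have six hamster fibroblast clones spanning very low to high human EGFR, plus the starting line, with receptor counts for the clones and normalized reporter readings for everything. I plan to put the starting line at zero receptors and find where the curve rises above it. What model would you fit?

Before fitting, measure a cetuximab-blocked baseline for every line, including the starting one. Your zero may have receptors. Despite not binding mouse EGFR, cetuximab probably binds the hamster version. Delivery amounting to a percent or so of your highest clone's could rival that in your lowest, so subtracting it would push the threshold upward and make weakly expressing tissue look safer.

Run vehicle, liposomes, and liposomes with free cetuximab. Preincubate for an hour, leave the antibody in, and adjust from 80 µg/mL until suppression is maximal. Remove each line's vehicle blank, then plot unblocked minus blocked signal against receptor density. Look for where that difference reliably exceeds zero, and leave the intercept free. Make sure an isotype antibody has no effect and irrelevant-antibody liposomes resemble the blocked wells.

If the starting line is blockable, stain it with cetuximab and label your axis "added human EGFR." Knocking out hamster EGFR would confirm the cause and supply a true zero. Evidence for this cross-reaction is sparse, so if blocking changes nothing there and baselines agree across lines, keep your original zero.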